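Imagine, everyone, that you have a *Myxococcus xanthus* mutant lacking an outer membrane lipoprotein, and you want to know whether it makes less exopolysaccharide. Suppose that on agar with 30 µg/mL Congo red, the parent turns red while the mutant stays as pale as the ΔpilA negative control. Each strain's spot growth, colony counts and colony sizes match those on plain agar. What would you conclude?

You may remember that this dose inhibits the sorting mutant ΔmrtX more than its parent, so that feeble growth can masquerade as missing polysaccharide. That confusion requires the dye to hold the cells back. Now look at our mutant. It grows and plates just as well with Congo red as without it, and having an altered envelope doesn't overrule that observation. We have a healthy spot that binds as little dye as the negative control. So read the plate in the ordinary way, as evidence of reduced exopolysaccharide.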